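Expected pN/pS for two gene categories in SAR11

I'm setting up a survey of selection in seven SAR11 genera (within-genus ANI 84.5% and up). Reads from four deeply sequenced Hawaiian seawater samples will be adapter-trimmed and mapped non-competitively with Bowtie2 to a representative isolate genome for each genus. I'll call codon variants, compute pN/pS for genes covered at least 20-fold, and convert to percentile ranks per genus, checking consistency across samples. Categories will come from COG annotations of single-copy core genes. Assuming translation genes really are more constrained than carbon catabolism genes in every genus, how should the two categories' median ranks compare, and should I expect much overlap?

Stronger purifying selection removes more nonsynonymous variation relative to synonymous variation, so more constrained genes have lower pN/pS. Converting to percentiles preserves that order within each genus while removing differences in baseline between genera.

With ANI as low as 84.5%, it is reasonable to ask whether one reference can represent a genus. The reference affects which reads are recruited, so another isolate would shift individual values somewhat. To reverse your comparison, however, it would have to shift one whole category past the other. You are using single-copy core genes, which are shared across the genus and generally recruit reads well, and both categories use the same reference and samples. Any preferential loss of divergent reads should mostly trim variation from the less conserved genes, tending to narrow the gap without reversing it. Medians over dozens of genes will also absorb gene-specific shifts, so reference choice should not change the ordering.

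The spread within each category will be broad. Translation includes highly conserved ribosomal proteins and elongation factors alongside more tolerant RNA modification enzymes, while some central carbon enzymes are very constrained. Most SAR11 core genes already have low pN/pS, and short genes give noisier estimates.

With ranks running from lowest to highest pN/pS, expect translation genes to have the lower median in each genus, consistently across the four samples, with substantial overlap between the two distributions.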